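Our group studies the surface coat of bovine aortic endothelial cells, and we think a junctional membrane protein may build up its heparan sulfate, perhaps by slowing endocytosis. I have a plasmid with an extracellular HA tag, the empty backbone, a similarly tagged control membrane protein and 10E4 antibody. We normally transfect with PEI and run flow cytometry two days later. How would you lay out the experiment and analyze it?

Most people would give all three plasmids the same PEI dose and look for the brightest sample. However, PEI attaches to heparan sulfate proteoglycans and encourages cells to internalize them. A protein that slows this depletion will beat both the backbone and the control protein, even if it does nothing in resting cells. You need to vary the delivery to see that.

1. Make your primary experiment a Lipofectamine transfection of all three plasmids.
2. Run the same three with PEI in parallel, and leave additional wells untreated. Collect everything together without trypsin.
3. Stain with 10E4 and begin by comparing each backbone sample with untreated cells. This measures the PEI loss at your dose and harvest time. It also tests the lipid, which must leave staining unchanged for the design to work. If it fails, move to electroporation or a stable inducible line assayed long after transfection.
4. Stain intact cells for the HA tag to confirm similar surface expression with both reagents. The probe must not bind heparan sulfate.
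5. From background-subtracted median fluorescence, calculate R = junctional protein / backbone for each reagent. Calculate log(R with PEI) − log(R with lipid) for each independent transfection, and report the mean with its confidence interval. Positive values indicate a larger effect with PEI.
6. Interpret against untreated cells. A rise with both reagents that exceeds them supports higher resting heparan sulfate. A rise only with PEI, back toward their level, suggests protection. That could be real trafficking biology, but label it PEI-dependent.
7. Measure internalization directly before invoking endocytosis, since shedding and epitope masking can also reduce staining. Showing that your protein binds proteoglycans would not establish protection.

PEI-driven uptake has independent support, but protection rests on largely qualitative evidence for one protein in one cell line. Lipofectamine's neutrality is also poorly documented, so don't skip step 3 in your endothelial cells.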